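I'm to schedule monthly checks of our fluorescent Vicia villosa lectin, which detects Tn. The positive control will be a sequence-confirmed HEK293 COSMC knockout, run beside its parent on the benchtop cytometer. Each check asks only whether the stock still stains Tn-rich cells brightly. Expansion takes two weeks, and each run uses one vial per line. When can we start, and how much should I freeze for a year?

This control depends on disabling one helper, and a stand-in could preserve some function, much as a lipid anchor holds a badly assembling lamin at the nuclear rim. COSMC knockouts can indeed retain faint peanut agglutinin staining, probably Core 1 made with weak assistance from the presumed pseudogene COSMC2.

That would delay us if I had to certify Core 1 absent. But I need only abundant Tn, which these knockouts display whether or not a little gets extended. No residual Core 1 would reverse a pass or fail. I'll start in two weeks and freeze fifteen vials per line, giving twelve runs and three spares.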